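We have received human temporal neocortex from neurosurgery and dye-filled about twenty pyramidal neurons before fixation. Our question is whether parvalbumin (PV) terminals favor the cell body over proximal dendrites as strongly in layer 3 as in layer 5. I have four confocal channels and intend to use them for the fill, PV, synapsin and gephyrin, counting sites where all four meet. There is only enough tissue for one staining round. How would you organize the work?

Give the fourth channel to a GABA-A receptor subunit. In mice, demanding gephyrin loses around one dendritic PV synapse in ten, but as many as one somatic synapse in three, which weakens the very preference you are measuring. That evidence is thin and may not transfer to humans, so build in your own check.

1. Try α1 on an offcut, and consider γ2 if subunit composition differs between your layers.
2. Reserve some material for correlative electron microscopy before committing the rest.
3. Score PV terminals that touch the fill, contain synapsin, and face a receptor punctum on that neuron. Begin with a maximum 3D edge gap of 0.15 µm.
4. Displace the receptor image to estimate accidental matches, and subtract them.
5. Among synapses identified by ultrastructure, find the proportion your fluorescence rule recovers. Do this separately for somata and dendrites in each layer, and divide each count by the matching proportion.
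6. Present all contacts beside receptor-confirmed contacts for every cell and compartment. A layer difference appearing in only one tally could reflect marker coverage.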